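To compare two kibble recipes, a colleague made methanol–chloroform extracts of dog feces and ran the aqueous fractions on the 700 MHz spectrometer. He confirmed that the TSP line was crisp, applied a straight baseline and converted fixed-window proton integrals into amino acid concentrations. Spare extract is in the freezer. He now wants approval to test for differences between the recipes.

Approval should wait. Despite crisp lines, these extracts can retain uneven background that inflates integrals and mimics diet effects. He should overlay equally scaled spectra at 1–5 ppm. If the baselines spread apart, he should put the spare extracts through rinsed 3 kDa filters and remeasure. Failing that, he can filter aliquots from both diets as references. In each unfiltered spectrum, he should subtract from every point the minimum within ±175 Hz, then rezero on an empty region. He should adjust that width to match the references, apply one width throughout and reintegrate away from water.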